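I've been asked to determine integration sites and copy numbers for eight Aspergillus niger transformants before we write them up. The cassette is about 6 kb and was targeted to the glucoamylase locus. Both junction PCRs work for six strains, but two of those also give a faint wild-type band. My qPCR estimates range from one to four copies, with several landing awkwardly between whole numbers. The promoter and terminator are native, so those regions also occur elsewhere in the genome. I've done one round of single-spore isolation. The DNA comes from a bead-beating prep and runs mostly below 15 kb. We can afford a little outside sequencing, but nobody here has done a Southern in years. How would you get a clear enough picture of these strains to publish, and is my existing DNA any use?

I'd send all eight and the parent for Nanopore whole-genome sequencing. Reads spanning the insertion establish both site and copy number, usually making a Southern unnecessary. Your existing DNA is fine for PCR or Illumina, but too short to reliably span tandem arrays, since four copies total 24 kb.

1. Purify first. The faint wild-type bands most likely mean residual untransformed nuclei, which could also explain fractional qPCR values. Do two more single-spore rounds on selection and repeat the PCR with parent and water controls. A persistent band suggests contamination of the PCR or an array looping out.

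2. Extract fresh DNA. Grind young mycelium in liquid nitrogen and use CTAB with RNase, wide-bore tips and no vortexing. Harvest before sporulation to avoid pigment. Aim for 2 to 3 µg, mostly above 30 kb.

3. Request barcoded ligation libraries without shearing, a read N50 above 20 kb and 30 to 50-fold coverage. That is about 10 to 16 Gb in total, comfortably within one PromethION flow cell.

4. Assemble with Flye, and map reads to the parent plus the entire plasmid, including backbone. Inspect every read carrying cassette-specific sequence, because the native promoter and terminator give misleading alignments. The two strains that failed junction PCR may have ectopic or rearranged insertions.

5. Count copies in reads anchored in unique genomic sequence on both sides, since assemblers can collapse repeats. Cross-check against the depth of cassette-specific sequence relative to single-copy genes.

If that costs too much, Illumina at 50-fold on your existing DNA gives approximate copy numbers and many junctions, but may not resolve arrays or insertions bounded by native sequence, and needs fresh DNA for any repurified strains. Droplet digital PCR is best for settling an ambiguous count, provided you digest between copies first.

For the paper, show each locus map with supporting reads and junction PCRs, and deposit the raw data. Freeze stocks from the same cultures you sequence.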